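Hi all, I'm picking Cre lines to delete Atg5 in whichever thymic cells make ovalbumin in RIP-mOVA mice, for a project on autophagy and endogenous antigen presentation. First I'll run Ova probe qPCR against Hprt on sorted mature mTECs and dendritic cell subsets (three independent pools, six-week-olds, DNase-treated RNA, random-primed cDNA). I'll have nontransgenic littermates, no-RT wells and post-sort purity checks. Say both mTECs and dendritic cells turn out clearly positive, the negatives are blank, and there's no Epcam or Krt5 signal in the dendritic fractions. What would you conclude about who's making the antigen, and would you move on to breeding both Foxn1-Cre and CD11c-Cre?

Blank no-RT wells exclude transgene DNA as the source of the signal, and blank littermates exclude cross-reaction with a mouse transcript. Contaminating mTECs, or RNA engulfed from them, should bring Epcam or Krt5 along with Ova. Their absence makes either an unlikely explanation for a clear dendritic signal, especially as Ova is probably the rarer message. The dendritic cells would thus appear to transcribe the Ova sequence themselves.

Whether they make ovalbumin is less certain. RIP-mOVA is a randomly integrated transgene, and such insertions can yield read-through, antisense or truncated RNA independently of the intended promoter. Random primers copy all of these, and a short probe amplicon cannot distinguish them from translatable message. Such RNA would be transgene-specific, dependent on reverse transcription and present in perfectly pure cells, so it would pass every planned control.

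For mature mTECs, productive expression fits their ability to activate tissue-restricted promoters such as insulin's. For dendritic cells there is much less reason to assume it. An error would be costly, because these cells also acquire antigen from mTECs. A CD11c-Cre phenotype could then reflect altered handling of acquired protein and be misread as an effect on endogenous presentation. Staining dendritic cells from intact transgenic mice, or testing them on T cells, would suffer from the same ambiguity.

Putting RIP-mOVA marrow into irradiated nontransgenic hosts removes the epithelial source. After about eight weeks, sorted thymic dendritic cells can be tested for activation of OT-I cells, with nontransgenic-marrow and peptide-pulsed comparators. That costs much less time than building a conditional line.

The supported reading is that mTECs very probably make the antigen, while dendritic production remains unproven. Start the Foxn1-Cre cross now and hold CD11c-Cre for the chimera result. Breed it if transgenic dendritic cells stimulate without added antigen, and continue with Foxn1-Cre alone if they stimulate only when pulsed.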